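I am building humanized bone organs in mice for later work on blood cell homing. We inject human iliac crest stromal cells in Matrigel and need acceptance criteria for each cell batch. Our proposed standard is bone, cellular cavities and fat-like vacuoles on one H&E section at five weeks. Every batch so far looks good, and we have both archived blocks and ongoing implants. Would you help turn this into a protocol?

That standard could approve a batch that produced only bone, inflamed tissue and unresorbed gel. Matrigel pockets can imitate adipocytes as late as two months, and recruited leukocytes can crowd a cavity convincingly. I would build the protocol around identifying both features.

Begin at dissection by allocating material to paraffin, freezing and fresh flow cytometry. This matters most, since lipid lost during embedding cannot be recovered.

Next, apply perilipin antibody to paraffin sections, including your archive, and Oil Red O to frozen ones. Every run needs known fatty tissue prepared the same way. A vacuole qualifies as fat when it has a perilipin ring and lipid staining supports it. When controls work but both tests are negative, enter "non-adipocytic, likely residual matrix." When tests are missing, enter "clear spaces of undetermined identity." How often gel misleads in human cell grafts is uncertain, and these can form real fat, so judge each batch by its stains.

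For the cavities, require a resemblance to native marrow, with sinusoids carrying erythrocytes, megakaryocytes and erythroid, granulocytic and lymphoid precursors, allowing for your host strain's lymphoid defect. Vascular endomucin and stromal CXCL12 are useful extras. By flow, seek lineage-negative cells expressing Sca-1 and c-Kit, and subdivide myeloid and erythroid progenitors with CD34 and CD16/32. Set gates on host marrow and collect as many events as possible. Add earlier and later harvests to confirm that progenitors outlast the initial neutrophil and macrophage response.

Then verify human origin by co-staining a human-specific nuclear antigen with osteopontin, with perilipin and, at one to two weeks, with collagen II. Expect mouse-specific CD45 on the leukocytes.

Certify only tissues whose identity and source are established. A fat-free batch may still have adipogenic potential. Passing implants are "marrow-like," and calling them functional stem cell niches must await long-term reconstitution assays.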